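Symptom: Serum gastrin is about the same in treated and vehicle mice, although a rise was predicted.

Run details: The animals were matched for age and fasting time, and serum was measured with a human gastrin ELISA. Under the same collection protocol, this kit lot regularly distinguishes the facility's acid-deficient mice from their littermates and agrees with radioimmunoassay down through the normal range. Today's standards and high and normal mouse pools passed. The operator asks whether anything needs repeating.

Action: Accept the run. Flat results are suspect when a human kit has never been shown to detect raised mouse gastrin, because it may miss a real elevation despite a good standard curve. This lot already detects that elevation under your conditions, performs at normal concentrations and passed today's routine controls, so further validation is unnecessary.

Calculate exp(mean ln treated − mean ln vehicle), obtain a Welch confidence interval on the log scale and exponentiate its limits. If the interval includes one, report no detectable change and state how large a rise remains compatible with the data.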